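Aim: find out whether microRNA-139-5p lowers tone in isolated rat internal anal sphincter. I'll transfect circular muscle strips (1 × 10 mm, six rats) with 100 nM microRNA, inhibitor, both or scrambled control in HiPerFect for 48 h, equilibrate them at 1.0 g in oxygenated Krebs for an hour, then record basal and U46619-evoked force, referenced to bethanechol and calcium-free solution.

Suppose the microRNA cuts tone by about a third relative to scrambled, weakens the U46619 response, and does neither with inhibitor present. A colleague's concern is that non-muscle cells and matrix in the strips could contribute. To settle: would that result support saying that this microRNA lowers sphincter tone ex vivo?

Yes. Provided the difference is consistent across the six rats, that result would support saying that microRNA-139-5p lowers internal anal sphincter tone ex vivo.

The scrambled strips share the transfection reagent, the oligonucleotide exposure and the 48 h in culture, so those cannot explain a fall of a third relative to them. Losing the effect when the inhibitor is present ties it to this microRNA. Calcium-free solution defines the passive baseline, allowing active tone to be measured, and the weaker U46619 response shows that the effect extends to contraction evoked through thromboxane receptors.

Could non-muscle cells or matrix change that reading? For matrix to mislead us, a change in passive tension would have to be counted as a change in tone. Passive tension remains in calcium-free solution, however, and is subtracted for each strip. All groups also start with the same kind of tissue, and remodelling extensive enough to cut force transmission by a third in two days is unlikely.

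Neurons, interstitial cells or fibroblasts could take up the microRNA and influence the neighbouring muscle. But smooth muscle generates the active force, and if part of its relaxation came through those cells, sphincter tone would still have been lowered by the microRNA. They are normal parts of the sphincter. The colleague's point would bear on a claim that the microRNA acts directly within smooth muscle cells, whereas the aim here concerns the tissue, for which intact strips are the appropriate preparation.

The experiment can go ahead as designed. Average replicate strips within each animal and compare treatments within rats, with n = 6. If the results come out as supposed, report that microRNA-139-5p reduced basal tone by about a third and weakened U46619-evoked contraction in isolated rat internal anal sphincter, and that its inhibitor prevented both effects.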